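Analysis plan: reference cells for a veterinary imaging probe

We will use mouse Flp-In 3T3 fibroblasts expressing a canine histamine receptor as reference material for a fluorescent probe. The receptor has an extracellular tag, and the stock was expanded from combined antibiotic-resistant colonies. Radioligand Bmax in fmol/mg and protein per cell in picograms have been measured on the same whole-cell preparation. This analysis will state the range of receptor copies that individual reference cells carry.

The usual starting point would be to calculate M = 0.602 × Bmax × protein per cell and attach a modest spread. We will use M solely as the mean. Depending on the receptor, resistant cells with the same integration site can range from undetectable to intensely positive, and no typical spread is known.

We will therefore measure tag staining by flow cytometry, thresholded on parental fibroblasts. Cells will be stained live and chilled if the radioligand reaches only the surface, and permeabilised if it reaches all receptors. Background-corrected intensities will be scaled to average M and resampled, checking that negatives and the upper tail are preserved.

Pending those data, we will report provisional scenarios with negative fractions f of 0, 0.25 and 0.5. Expressers will average M/(1 − f), with coefficients of variation from 0.35 to 1.5.

We will quote a narrow range only if staining gives one tight positive peak. Otherwise, we will sort the brightest tenth and remeasure both Bmax and the distribution before assigning reference values.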